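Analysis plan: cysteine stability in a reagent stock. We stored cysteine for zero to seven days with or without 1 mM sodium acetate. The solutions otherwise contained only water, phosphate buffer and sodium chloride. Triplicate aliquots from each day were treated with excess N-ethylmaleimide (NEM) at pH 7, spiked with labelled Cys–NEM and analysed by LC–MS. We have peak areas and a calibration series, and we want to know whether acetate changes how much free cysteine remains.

We will use Cys–NEM directly as the measure of free cysteine.

That reading fails when samples contain pyruvate or another aldehyde or ketone that binds cysteine reversibly. NEM then drains the bound pool during capping, and the signal can stay level despite a fall in free cysteine. In cells, that problem calls for extraction without NEM and measurement of the stable conjugates that cysteine forms with triose phosphates.

Our solutions contain no such binding partner. Acetate is a simple carboxylate and does not form a thiazolidine with cysteine, and neither do the buffer salts. There are also no cells to produce pyruvate. No surrogate is needed.

For each aliquot, we will divide the Cys–NEM area by the labelled standard's area, convert the ratio to concentration using the calibration curve, and correct for dilution. We will confirm that all ratios lie within the calibrated range. Each concentration will be expressed as a fraction of its day-zero value. We will compare the time courses with and without acetate and report differences with confidence intervals.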